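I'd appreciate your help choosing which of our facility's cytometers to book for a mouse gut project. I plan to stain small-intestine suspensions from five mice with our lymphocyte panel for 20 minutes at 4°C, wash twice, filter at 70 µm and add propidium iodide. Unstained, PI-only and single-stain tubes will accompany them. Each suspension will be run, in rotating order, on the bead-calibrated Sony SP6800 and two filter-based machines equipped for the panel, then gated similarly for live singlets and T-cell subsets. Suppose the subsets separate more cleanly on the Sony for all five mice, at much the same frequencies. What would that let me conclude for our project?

You could conclude that the Sony resolves your T-cell subsets better with this panel and tissue, and it would be the sensible machine to book. The similar frequencies would also suggest that all three instruments are measuring the same populations, so the filter-based machines remain reasonable alternatives for those subsets.

The comparison is fair because every suspension goes through every instrument, which removes differences between mice and preparations. Gut cells do deteriorate while waiting, and a machine that always went first could look better for that reason. Your rotating order spreads that disadvantage around, and propidium iodide excludes cells that have died. An advantage in all five mice, wherever the Sony came in the sequence, is not plausibly a timing effect. The agreement in frequencies also argues against cleaner plots arising from selective loss of a subset.

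The result would make physical sense. Intestinal preparations contain considerable autofluorescence, which a spectral instrument can treat as a separate component using your unstained tube. Optics and detector settings may contribute too, but you do not need to know each one's share to choose between these machines as your facility runs them.

In practice, cleaner separation should make gates easier to place and more consistent between samples. Book the SP6800 for the whole project and keep the same preparation, controls and calibration routine.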